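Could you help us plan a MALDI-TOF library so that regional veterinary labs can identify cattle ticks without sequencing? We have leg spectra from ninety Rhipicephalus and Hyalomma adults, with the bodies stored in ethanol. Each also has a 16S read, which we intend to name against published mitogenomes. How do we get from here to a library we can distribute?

Secure the names first, because every future spectral match will repeat them. A mitogenome can match perfectly yet carry the wrong species label, and raising the identity threshold will not catch it.

List your region's cattle ticks and make sure each has 16S references, sequencing identified vouchers where necessary. Otherwise, the right answer may never appear. Build a tree from just your amplified region, and accept a reference only if it groups with independently identified ticks of that species. Release spectra whose resulting names agree with morphology and COI, and hold back the others.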